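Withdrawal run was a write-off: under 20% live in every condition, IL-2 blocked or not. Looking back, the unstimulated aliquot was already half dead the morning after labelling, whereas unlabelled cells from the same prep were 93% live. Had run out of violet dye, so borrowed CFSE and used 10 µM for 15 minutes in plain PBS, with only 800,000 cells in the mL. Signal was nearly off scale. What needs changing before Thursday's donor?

The CFSE labelling almost certainly killed them: 10 µM for 15 minutes is too harsh for so few cells without protein. For Thursday:

1. Drop to 1 µM for 5 minutes at room temperature, mixing equal volumes of cells and 2x dye quickly.
2. Label in PBS with 5% FCS, ideally at 5 to 10 million cells/mL. Shrink the volume if cells are scarce.
3. Quench with five volumes of complete medium and wash twice.

Beforehand, try 0.5, 1, 2.5 and 5 µM on spare cells, plus a DMSO control. Read them the next morning and take the brightest dose that stays on scale with viability matching unlabelled cells. If even low doses kill, replace the borrowed stock or get more violet dye. Check viability again before starting the withdrawal.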